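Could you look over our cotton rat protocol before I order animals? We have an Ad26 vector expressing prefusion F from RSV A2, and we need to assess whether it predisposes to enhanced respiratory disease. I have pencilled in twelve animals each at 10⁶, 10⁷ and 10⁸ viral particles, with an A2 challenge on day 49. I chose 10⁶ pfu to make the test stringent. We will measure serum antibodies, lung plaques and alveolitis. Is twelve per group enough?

You could end up reporting no enhancement with hardly any animals that have both antibodies and lung virus. Seroconversion almost always means protection against A2, even at 10⁶ pfu, and that inoculum tends to raise alveolitis in controls too.

Make two changes together. Challenge on day 49 with 10⁵ pfu of RSV B Wash 18537, and put most animals at 2×10⁵ to 6×10⁵ particles, favoring the lower end. At your present doses, cross-protection would stop nearly all B strain breakthrough as well. Keep a few protective-dose groups, since pathology can occur without culturable virus.

That window rests on one vaccine, so pilot your lot in two- to threefold steps, aiming for about three quarters seroconverting. Divide the number of seropositive, infected animals you need by their pilot fraction. If you need 15 and the fraction is a third, order 45 plus spares.

Collect lungs on day 54. Compare seronegative infected, seropositive infected and seropositive protected animals separately with formalin-inactivated vaccine, mock and prior-infection controls. The formalin group must show significantly more alveolitis than the other two controls.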